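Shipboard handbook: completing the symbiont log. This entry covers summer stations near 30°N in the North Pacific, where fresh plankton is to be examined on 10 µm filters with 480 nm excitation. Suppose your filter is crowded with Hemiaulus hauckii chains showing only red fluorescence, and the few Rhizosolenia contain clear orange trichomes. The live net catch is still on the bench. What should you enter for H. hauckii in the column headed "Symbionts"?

Entering "absent" could misdescribe an almost fully occupied population. This host's symbiont can fluoresce red and be invisible on filters.

1. Disregard Rhizosolenia as a control, because its orange symbionts cannot validate another host's zero.
2. Gently crush live cells on glass and disperse their contents, because most intact cells conceal the red form.
3. Seek trichomes with heterocysts using transmitted light and red-passing fluorescence optics, because the trichomes need not be orange.
4. Log the fraction occupied if you find them. Otherwise, enter "none detected" and the number scored.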